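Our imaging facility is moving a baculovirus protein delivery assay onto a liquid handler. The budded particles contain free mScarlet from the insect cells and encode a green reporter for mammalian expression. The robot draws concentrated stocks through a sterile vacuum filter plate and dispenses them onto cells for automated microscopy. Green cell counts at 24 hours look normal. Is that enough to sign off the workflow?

Reporter counts track DNA delivery, which can survive handling that severely depletes protein delivery. Filtering concentrated virus can do exactly this, so hold off. Filter the dilute harvests before concentration, bypass the plate, run the robot aseptically and culture samples for contamination. If the plate must stay, measure its effect, since no pore size is known to be safe. Send half a stock through it, match both halves for non-saturating transducing units per cell, and image washed cells at 4–8 hours. Dimmer intracellular red with unchanged next-day green means cargo was lost.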